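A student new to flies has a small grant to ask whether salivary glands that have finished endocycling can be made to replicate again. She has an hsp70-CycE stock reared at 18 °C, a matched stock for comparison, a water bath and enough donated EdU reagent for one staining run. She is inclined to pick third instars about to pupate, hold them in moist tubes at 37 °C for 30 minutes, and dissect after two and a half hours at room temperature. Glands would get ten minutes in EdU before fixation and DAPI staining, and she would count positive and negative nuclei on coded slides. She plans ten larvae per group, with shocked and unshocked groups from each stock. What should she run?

Heat does more than induce the transgene, since it also briefly suppresses ordinary protein synthesis and can disturb replication. However, the shocked comparison stock receives the same stress, and two and a half hours is a reasonable interval for recovery and Cyclin E action. The hsp70 promoter can leak, but rearing at 18 °C limits this, and the unshocked transgenic group would reveal any resulting labelling. Neither concern calls for a change.

Cyclin E itself both triggers S phase and, while it remains high, prevents origins from being licensed again. A single pulse is therefore a sensible choice, although it may do little if these old nuclei no longer hold licensed origins. A negative result is quite plausible and would apply only to this pulse at this stage. Larvae picked slightly too young might still be endocycling, but that would show in the controls.

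The greater risk is that a true negative would look just like failed labelling. Three groups are expected to be blank already, the EdU pulse is short, and there is no second staining run. Dividing imaginal ring cells at the neck of the gland may show that the chemistry worked, but they are small, easily lost in dissection and a poor guide to detection in polytene nuclei. Glands from younger, feeding larvae should still be endocycling, are easily distinguished by size and can share the same reagent. They would not prove that EdU penetrates a glue-filled gland equally well, but they would exclude most technical failures.

She should run the four groups as planned, adding two or three glands from feeding early third instars to each tube before the EdU pulse. With each larva treated as one replicate, labelling of old glands specifically in the shocked hsp70-CycE group would support renewed replication, while blank old glands beside labelled young ones would be an informative negative.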